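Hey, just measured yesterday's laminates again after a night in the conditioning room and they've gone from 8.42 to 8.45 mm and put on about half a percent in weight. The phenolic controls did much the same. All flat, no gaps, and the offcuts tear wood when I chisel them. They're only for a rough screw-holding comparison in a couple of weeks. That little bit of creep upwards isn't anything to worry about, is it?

No, that's nothing to worry about. Laminates come out of a hot press very dry, then take up a little moisture and swell slightly as they condition. Your 0.03 mm is under 0.4% of the thickness, which fits the weight gain and is about what you'd get from putting the calipers on a different spot. With the phenolic controls doing the same, flat panels and offcuts tearing wood, everything points to a sound bond.

They'll probably gain a bit more before levelling off, so just carry on:

- Leave both sets together in the conditioning room, on edge or on spacers so that air reaches both faces.
- Weigh one or two of each near the test date. A change of 0.1% or less over 24 hours means they've settled.
- Drill the pilot holes and drive the screws on the day, keeping the screw type, pilot size, depth and edge distance the same for both sets.

When you cut the specimens, note their weight and dimensions. Screw holding depends strongly on density, so that will help you tell whether any difference comes from the binder or the wood.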